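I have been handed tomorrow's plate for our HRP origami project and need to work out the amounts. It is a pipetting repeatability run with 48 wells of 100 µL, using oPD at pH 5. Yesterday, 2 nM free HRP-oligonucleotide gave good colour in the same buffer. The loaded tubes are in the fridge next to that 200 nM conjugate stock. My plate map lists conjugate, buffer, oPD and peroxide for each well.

The obvious move is to reuse yesterday's concentration. I would hesitate if I were dosing loaded origami by DNA absorbance, since tubes can give a fifth of the free activity or less, and well-loaded closed cages roughly ten times as much in different conditions. With such mixed, unexplained findings, I would measure my own construct against free conjugate.

But my wells contain no origami, and the conjugate and conditions are unchanged. I will keep 2 nM. The 4.8 mL requires 9.6 pmol, which is 48 µL of stock, plus a little for pipetting.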